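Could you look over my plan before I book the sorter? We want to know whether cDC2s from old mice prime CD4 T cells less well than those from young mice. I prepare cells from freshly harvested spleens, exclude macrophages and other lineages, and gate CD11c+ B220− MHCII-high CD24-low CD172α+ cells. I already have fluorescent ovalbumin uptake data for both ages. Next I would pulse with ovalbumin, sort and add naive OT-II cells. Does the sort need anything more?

Your sort is suitable, so go ahead with it.

A similar gate causes trouble in mouse bone marrow cultured with FLT3L, where CD115+ CX3CR1+ precursors can fill half of it, inflating uptake and diluting priming. Those cultures call for sorting double-negative cells. Your cells come straight from the spleen, and no counterpart of that population is established in vivo. Importing the exclusion untested could discard real splenic cDC2s, some of which express CX3CR1.

Process young and old spleens together, with identical digestion, antigen pulses and gates. Sort live singlets and check purity and viability afterwards. Titrate the cDC2s against a constant number of labelled naive OT-II cells from one shared preparation, with unpulsed DCs and T cells alone as controls. Read division after three to five days, treating each donor mouse as a replicate.

Interpret your uptake data in the ordinary way, against a 4°C binding control. Report cDC2 numbers per spleen as well, so that readers can distinguish having fewer cells from having less effective ones.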